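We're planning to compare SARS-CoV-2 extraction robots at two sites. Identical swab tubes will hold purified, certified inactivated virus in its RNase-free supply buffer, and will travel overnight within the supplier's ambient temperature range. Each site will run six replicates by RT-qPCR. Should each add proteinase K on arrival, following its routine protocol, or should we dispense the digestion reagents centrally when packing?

Best answer: Opening tubes before heating would normally raise safety concerns, but your material is already inactivated.

The overnight wait is worth a thought, because samples that carry active enzymes can drift before measurement. NAD+ in water extracts of dried blood can climb even in the freezer, probably for that reason. Real nasal swabs can lose viral RNA, probably to RNases in the mucus, which is why it makes sense to collect them into water already containing proteinase K.

That requires a source of RNases, however. Your tubes contain purified virus in RNase-free buffer and never meet a nose, so early protease would have nothing to guard against. Ship them as they are, and let each site add the enzyme on arrival.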